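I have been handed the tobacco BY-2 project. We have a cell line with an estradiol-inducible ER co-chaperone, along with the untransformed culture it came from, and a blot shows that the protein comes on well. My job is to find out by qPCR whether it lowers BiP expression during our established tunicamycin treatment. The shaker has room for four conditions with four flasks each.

If I use only the transgenic culture, every induced flask also contains estradiol, so what would a fall in BiP mean? In Arabidopsis with no XVE construct, estradiol can dampen the unfolded protein response to the metabolite MEcPP, even though MEcPP and the silencing that raises it are unchanged. That evidence is narrow and may not extend to tobacco or tunicamycin, so I need to measure it here.

We already know tunicamycin induces BiP, so unstressed flasks can wait. I will stress all four groups together, with matched doses and timing: (1) parent with vehicle, (2) parent with estradiol, (3) transgenic with vehicle and (4) transgenic with estradiol. I will use the mildest estradiol treatment that reliably gives protein.

Each flask yields y = Ct(reference) − Ct(BiP). From the group means, the co-chaperone's log2 effect is (y4 − y3) − (y2 − y1). I will report it with the confidence interval for the genotype × estradiol interaction in a two-way ANOVA. If both cultures drop alike, I have no evidence that the co-chaperone helps.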